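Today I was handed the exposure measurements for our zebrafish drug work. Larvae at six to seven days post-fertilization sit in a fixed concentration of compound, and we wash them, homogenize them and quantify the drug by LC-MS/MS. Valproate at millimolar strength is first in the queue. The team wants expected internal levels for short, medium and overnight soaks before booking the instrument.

My instinct is to draw a curve climbing toward the bath concentration, but these larvae can clear drugs, and their uptake and elimination rates may shift. For valproate I will budget for only 1–3% of the bath, in proportions near 1 : 3 : 1 at five minutes, one hour and eighteen hours. My standards must therefore reach about 0.1% of the bath. Findings differ between labs, so I will verify those points, adding thirty minutes, three hours and eight hours, before fitting any plateau. Each other compound gets its own pilot.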